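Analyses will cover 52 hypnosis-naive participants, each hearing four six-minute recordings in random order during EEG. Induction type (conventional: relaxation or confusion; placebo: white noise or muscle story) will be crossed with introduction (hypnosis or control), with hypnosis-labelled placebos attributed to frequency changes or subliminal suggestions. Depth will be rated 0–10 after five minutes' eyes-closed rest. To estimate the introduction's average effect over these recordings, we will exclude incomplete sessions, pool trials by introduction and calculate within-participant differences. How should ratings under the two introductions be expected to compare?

Crossing the factors puts conventional and placebo recordings equally under each introduction, while within-participant differences remove stable rating habits and random ordering spreads out fatigue. The placebos might be less credible, but any general lowering of their ratings enters both pools and cancels. If the hypnosis label works less well on them, that smaller effect properly belongs in the average over these recordings, which is what we are estimating.

Ratings should therefore be higher on average after the hypnosis introduction, because expecting hypnosis tends to increase reported depth. The mean paired difference and its confidence interval will be read as the size of the introduction's effect, cover stories included.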